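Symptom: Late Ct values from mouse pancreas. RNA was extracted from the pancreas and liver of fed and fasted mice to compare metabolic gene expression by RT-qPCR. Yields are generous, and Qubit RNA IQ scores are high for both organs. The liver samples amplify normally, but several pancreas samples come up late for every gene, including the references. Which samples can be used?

Suspect degradation by pancreatic RNase. Badly fragmented RNA can score well on IQ yet amplify poorly. Run each extract on a Bioanalyzer or TapeStation, and compare only groups with similar RNA integrity numbers (RIN), preferably 7 or more. Recollect samples below 5. Acinar carryover threatens islets too, so presume neonatal pig islet RNA from culture days 0 and 1 is degraded (RIN roughly 2 to 3) until tested. Evidence on IQ is limited, so check it against RIN and reference-gene Ct in both intact and degraded pancreas RNA before trusting it.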